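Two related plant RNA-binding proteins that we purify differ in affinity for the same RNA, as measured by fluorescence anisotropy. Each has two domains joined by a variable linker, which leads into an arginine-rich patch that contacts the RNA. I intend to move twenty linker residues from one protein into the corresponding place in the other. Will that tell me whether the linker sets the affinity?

It can, provided the patch stays unchanged. If the donor's patch is longer, a fixed twenty-residue window may carry part of it across, and your binding curves would confound linker identity with added charge.

Delimit each patch in full, match their first and last residues, and gap the shorter internally. Transfer only the linker preceding the donor's patch, joining it to the recipient's intact patch regardless of final size. This precaution is borrowed from one transcription factor pair, so check it by titrating versions with and without any borderline residue.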